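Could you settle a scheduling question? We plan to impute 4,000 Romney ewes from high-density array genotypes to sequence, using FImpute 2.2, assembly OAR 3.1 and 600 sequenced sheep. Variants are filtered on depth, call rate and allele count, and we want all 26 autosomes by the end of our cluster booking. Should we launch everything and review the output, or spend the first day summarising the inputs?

What matters for your choice is that a fixed set of observed points must stand in for a much larger hidden set, and neither is evenly spread. Wherever hidden variation is plentiful and observations are scarce, different underlying patterns look alike. Checks on individual records won't reveal this, because each record can be acceptable while the neighbourhood is unresolvable.

Your observed points are the array markers. A few stretches of the sheep genome have very few of them and an excess of sequence variants, probably from duplications, assembly errors or extreme polymorphism. Those stretches impute poorly. FImpute can also abort a whole chromosome over just one, so you could spend your booking hunting for a few megabases by trial and error.

Take the day, then. Count variants and markers in non-overlapping 1-Mb windows, and flag those short of markers, especially if they are rich in variants. There is no validated cutoff, so compare each with its chromosome's median.

With your software and assembly, remove 70–74 Mb of chromosome 10 from the reference genotypes, target genotypes and map, then renumber the marker indices. That block can stop the run, although the evidence is thin and your panel may differ. Leave the other flagged regions in, including about 25–28 Mb on chromosome 20, but mark their genotypes as doubtful. If another chromosome aborts, drop its most extreme flagged block and rerun before requesting more memory.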